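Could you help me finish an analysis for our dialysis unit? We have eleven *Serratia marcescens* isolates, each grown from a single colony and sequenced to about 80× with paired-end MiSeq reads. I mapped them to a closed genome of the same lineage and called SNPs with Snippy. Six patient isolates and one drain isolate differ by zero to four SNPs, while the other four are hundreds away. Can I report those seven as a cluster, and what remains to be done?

Yes, provided the routine checks pass. Distances this small would need extra scrutiny if they came from nanopore reads called with Clair3's `--haploid_precise`, which can discard true SNPs after mistaking them for heterozygous. In that setting, I would collect candidate sites from a second caller as well. You used MiSeq reads and Snippy, so that step never touched your data, and the standard short-read workflow is appropriate.

1. Check each isolate for contamination and confirm that it covers most of the reference, since one poor sample can shrink the core alignment.
2. Keep your usual quality, depth and allele-frequency filters.
3. Run `snippy-core`, masking repeats that your short reads cannot place uniquely.
4. Clean the full alignment, remove recombination with Gubbins, and produce the final tree and distance matrix.
5. Compare the result with treatment dates and station assignments.

If the seven remain together, report a cluster consistent with recent transmission or a common source. The SNPs alone cannot tell you whether the drain seeded the patients or was contaminated by them.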